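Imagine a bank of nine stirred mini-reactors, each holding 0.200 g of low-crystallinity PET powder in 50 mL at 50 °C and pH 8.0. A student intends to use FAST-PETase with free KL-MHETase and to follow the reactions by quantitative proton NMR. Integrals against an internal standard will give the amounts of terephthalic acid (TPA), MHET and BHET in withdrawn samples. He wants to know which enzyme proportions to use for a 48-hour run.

**1. He should choose the proportions by total conversion at 48 hours, against FAST-PETase alone. How should he arrange the reactors?**

All nine should receive the same amount of FAST-PETase. Three get nothing more, three get one KL-MHETase per three FAST-PETase molecules, and three get the enzymes in equal molar amounts. He should sample each at 24 and 48 hours, stop the reaction in the samples, and remove the solids before recording fully relaxed spectra. Results with this pair differ between labs, and this layout checks the behaviour in his own reactors.

**2. How should he score the spectra, and why is a vanishing MHET signal not enough?**

He should divide each integral by the number of protons it represents, compare it with the standard treated likewise, and scale to moles in the whole reactor. Conversion is then 192.2 g/mol × (TPA + MHET + BHET, in moles) ÷ 0.200 g. Purity is a separate quantity, found by dividing TPA by that sum.

Loss of MHET shows only that the dissolved product is getting cleaner. On dilute powder, extra free KL-MHETase gives a cleaner spectrum at 24 hours while less PET is broken down. This is a property of the reaction, so it holds whether the products are read by NMR or by chromatography.

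**3. What should he expect, and how should he act on the outcome?**

He should expect the mixtures to start behind, with the 1:3 mixture passing the control between 36 and 48 hours. Stopping after one day would thus eliminate the dose suited to his run. If his mixtures show no lag, he can simply add enough KL-MHETase to clear MHET within the range tested. If they have not caught up at harvest, he should first try less of it, or add it afterwards. If the expected crossover appears, he should adopt the ratio with the greatest 48-hour conversion.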